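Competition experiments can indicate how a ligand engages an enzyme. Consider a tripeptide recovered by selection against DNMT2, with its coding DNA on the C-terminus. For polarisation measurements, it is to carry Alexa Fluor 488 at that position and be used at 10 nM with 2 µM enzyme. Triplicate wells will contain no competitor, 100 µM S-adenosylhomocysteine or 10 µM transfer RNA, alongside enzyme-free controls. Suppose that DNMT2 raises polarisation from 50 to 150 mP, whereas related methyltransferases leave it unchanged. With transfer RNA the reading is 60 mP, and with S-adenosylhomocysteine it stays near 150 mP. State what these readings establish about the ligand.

The rise from 50 to 150 mP indicates that the small, rapidly tumbling probe binds DNMT2. Transfer RNA removes 90% of that increase, while S-adenosylhomocysteine removes essentially none, suggesting that the ligand competes with the RNA substrate and binds outside the cofactor pocket.

Alexa Fluor 488 is roughly as large as a tripeptide, so could it obstruct binding and make the probe a poor stand-in? That would require the C-terminus to be buried or tightly enclosed in the complex. However, the peptide was selected with a far larger DNA tag at exactly that position, so the dye sits where bulk is already tolerated. The 100 mP increase also shows directly that the labelled peptide binds, and the lack of response with related enzymes argues against general stickiness of the dye. The label gives no reason to revise the interpretation.

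Both competitors are present in sufficient amounts to be informative. Transfer RNA is in fivefold excess over enzyme, and S-adenosylhomocysteine is in fiftyfold excess, at a concentration that should largely fill a site of micromolar affinity.

The straightforward reading therefore holds. The ligand binds DNMT2 selectively over the methyltransferases tested, and its binding is competed by transfer RNA but not by S-adenosylhomocysteine, as expected for a site that overlaps, or is conformationally coupled to, the RNA-binding surface.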